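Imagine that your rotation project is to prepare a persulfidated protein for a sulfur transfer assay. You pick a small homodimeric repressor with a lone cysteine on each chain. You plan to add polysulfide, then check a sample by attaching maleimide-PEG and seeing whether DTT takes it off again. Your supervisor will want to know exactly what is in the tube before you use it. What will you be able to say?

You will be able to say much more if you load one extra lane, containing treated protein with no label at all. Here is why. Single-cysteine versions of the repressor SoxR give just the result you are hoping for, a PEGylated monomer that DTT reverses. Leave out the PEG, and the same material runs partly or entirely as a dimer. Nothing in the labeled lanes warns you, so check your own protein for this.

Take 22 µM protein in 100 mM Tris-HCl at pH 8.0 and 150 mM NaCl, and add 0.5 mM polysulfide. Hold back a third. Label the rest with 5 mM of the 10 kDa maleimide-PEG, then reduce half of that with 1 mM DTT, going above 5 mM if the tag hangs on. Each reagent gets 15 minutes at 30 °C. Use a non-reducing SDS gel, and don't boil anything.

Now look at the unlabeled lane first. Is it all monomer? Then calling your product a persulfide is reasonable. Is there a dimer that goes away with PEG? Then either lane could be the faithful one. Perhaps labeling pulls a sulfur bridge apart, perhaps it protects persulfides from linking on the way to the gel, or perhaps it catches the halves of a disulfide that spare polysulfide has opened.

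It is worth repeating the comparison on desalted protein, with another PEG-free portion stopped in loading buffer containing N-ethylmaleimide. If the dimer comes through both and PEG still removes it, take the unlabeled lane as a provisional measure of crosslinking. If the quench abolishes it, don't claim it was in the tube without acid-quenched intact LC-MS evidence.

Weigh the intact protein too, with and without 5 mM iodoacetamide. Count 32 Da per sulfur and 57 per alkylation, or 89 for a trapped persulfide. That confirms added sulfur, but a monomer's mass won't tell you what held a dimer together.

If the lanes still disagree, tell your supervisor that you have a DTT-reversible adduct from either a persulfide or a fragile sulfur bridge, and keep the word "persulfide" off the tube.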